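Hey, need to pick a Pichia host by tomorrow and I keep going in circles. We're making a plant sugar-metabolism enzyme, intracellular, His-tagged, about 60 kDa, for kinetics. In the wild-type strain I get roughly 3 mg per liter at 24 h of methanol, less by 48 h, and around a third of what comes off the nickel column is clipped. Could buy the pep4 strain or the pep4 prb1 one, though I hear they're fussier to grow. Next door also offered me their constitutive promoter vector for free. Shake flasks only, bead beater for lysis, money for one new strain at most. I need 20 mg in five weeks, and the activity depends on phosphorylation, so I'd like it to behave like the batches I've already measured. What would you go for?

I'd stay with your wild-type strain and methanol promoter, and scale up. At about 2 mg of intact protein per liter, you need 10 liters, or 15 allowing for cleanup losses. A new host costs two to three weeks, and either it or the constitutive promoter could change phosphorylation.

1. This week, compare cells quenched directly in TCA with your usual lysate on an anti-His blot. Clipping only in the lysate means handling should fix it.
2. Harvest at 24 hours. Beat in 30 second bursts with cooling, using fresh 1 mM PMSF, an EDTA-free cocktail, pepstatin and phosphatase inhibitors, then load the nickel column immediately.
3. Grow about 5 liters weekly for three weeks, keeping your current flask fill and methanol feeding.
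4. Try ion exchange to remove clipped protein. It can also separate phosphoforms, so compare specific activity and Phos-tag mobility with an old batch before pooling.

If tomorrow is your only chance to order, buy the pep4 single mutant as insurance, since it generally grows better than the double. Transform it straight away, but switch only if clipping happens inside the cells and the fragment won't separate.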